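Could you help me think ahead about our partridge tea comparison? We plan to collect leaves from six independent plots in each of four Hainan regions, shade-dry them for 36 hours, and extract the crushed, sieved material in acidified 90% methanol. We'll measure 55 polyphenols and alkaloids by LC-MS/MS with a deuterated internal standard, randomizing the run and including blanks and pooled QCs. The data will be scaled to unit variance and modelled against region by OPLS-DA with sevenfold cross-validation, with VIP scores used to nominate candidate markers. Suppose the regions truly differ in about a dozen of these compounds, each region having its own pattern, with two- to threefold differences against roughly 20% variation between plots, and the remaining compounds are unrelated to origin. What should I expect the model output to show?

Expect four well-separated regional clusters, probably on three predictive components, with good cross-validated prediction. As rough estimates, R²Y should be around 0.9 and Q² around 0.7 to 0.9, with nearly all held-out samples assigned correctly. Most or all of your dozen true markers should head the VIP list with scores above 1.

With 55 variables and 24 samples, could the model do as well with arbitrary labels? It could draw a convincing score plot, but it would not predict the samples left out during cross-validation. Your real signal is much stronger than chance variation: a two- to threefold difference against 20% scatter is roughly 3.5 to 5.5 within-region standard deviations on a log scale, repeated across many compounds. The plots are independent, so held-out samples provide a fair test. If you permute the labels, R²Y may stay fairly high, but Q² should typically fall to around zero or below.

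Unit-variance scaling gives the unrelated compounds equal initial weight, so an occasional one may edge past a VIP of 1, but the strongest candidates should be real regional markers.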